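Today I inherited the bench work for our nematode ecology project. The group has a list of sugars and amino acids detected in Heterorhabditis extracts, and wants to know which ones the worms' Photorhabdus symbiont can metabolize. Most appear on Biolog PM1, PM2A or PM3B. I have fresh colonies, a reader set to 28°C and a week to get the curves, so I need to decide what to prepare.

Normally I would reach for IF-0a, but its reported inhibition of Photorhabdus growth and respiration could make me cross usable compounds off our list. I will make ammonium-free M9 with dye instead. Inorganic nitrogen did not support the tested strains, so my carbon plates get 0.05% w/v Casamino Acids. My nitrogen plates get 20 mM D-mannose as their only supplement. The evidence covers few strains, so I will first compare the fluids, holding cells and dye constant and putting both supplements in each. Less color in IF-0a would implicate that fluid.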